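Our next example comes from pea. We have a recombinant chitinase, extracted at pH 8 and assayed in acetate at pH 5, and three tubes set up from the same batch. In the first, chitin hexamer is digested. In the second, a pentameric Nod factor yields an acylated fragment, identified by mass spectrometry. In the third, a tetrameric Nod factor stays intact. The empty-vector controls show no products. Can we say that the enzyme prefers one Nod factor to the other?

You would hesitate if only the chitin had been cut. Routine purification and an acidic assay can hide Nod factor cleavage, and you would then extract at pH 7.5, add glycerol and neutralise at once, and test fresh enzyme at pH 7. But look at tube two. This very batch cleaves a Nod factor in this very buffer, so that activity has plainly survived. We therefore read tube three in the ordinary way and report a preference for the pentameric substrate under these conditions.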